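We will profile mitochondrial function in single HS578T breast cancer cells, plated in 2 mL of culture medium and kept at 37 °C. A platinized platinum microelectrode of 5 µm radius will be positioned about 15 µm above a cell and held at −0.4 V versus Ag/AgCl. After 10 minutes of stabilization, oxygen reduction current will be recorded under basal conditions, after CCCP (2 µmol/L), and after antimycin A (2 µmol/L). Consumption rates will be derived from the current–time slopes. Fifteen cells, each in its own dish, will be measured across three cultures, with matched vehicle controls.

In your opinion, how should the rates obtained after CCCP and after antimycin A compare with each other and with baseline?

At −0.4 V, platinized platinum reduces dissolved oxygen, giving a current proportional to the local concentration. A respiring cell depletes nearby oxygen, so faster consumption lowers the current's magnitude. CCCP dissipates the mitochondrial proton gradient and accelerates electron transport, whereas antimycin A blocks complex III and stops it.

Could the drugs themselves alter the electrode's response? At 2 µmol/L, each is roughly a hundredth as concentrated as oxygen and diffuses more slowly, so any direct reduction would add a small, nearly constant offset with little effect on slopes measured after mixing. Progressive fouling would make the current fall, resembling faster consumption. However, the same electrode remains exposed when antimycin A is added, so fouling would not readily explain a slope that steepens with CCCP and then flattens.

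The expected order is therefore CCCP > baseline > antimycin A, judged against the vehicle controls. The rise with CCCP reflects spare respiratory capacity at that dose, while the low rate remaining after antimycin A represents non-mitochondrial consumption and background drift.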